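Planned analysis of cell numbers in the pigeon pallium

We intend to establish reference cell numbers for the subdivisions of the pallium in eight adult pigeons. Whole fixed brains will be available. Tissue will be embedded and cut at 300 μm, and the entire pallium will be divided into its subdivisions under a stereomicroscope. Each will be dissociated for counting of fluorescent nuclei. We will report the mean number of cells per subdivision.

Each value will come from pieces that have been cut, dissected, pooled and homogenized before any nucleus is counted. In mammalian cortex, such pieces can add up to fewer cells than the same structure dissected whole. Recovery in pigeons has not been established, so we will measure it before accepting the regional means.

Each bird will contribute one unsectioned pallium, counted whole, and one sectioned pallium, with identical outer limits and treatment of fiber tracts. In a few birds, we will separately count the sectioned side's white matter and trimmings within the intact outline and add them to the subdivision sum.

Counts will remain unchanged if no gap appears. If the added material closes a gap, we will correct only for missed gray matter. If a consistent deficit remains, we will first try F = intact total / summed cells from matching sectioned tissue, which assumes equal sides and uniform proportional loss. Each bird's subdivision counts will be multiplied by its own F before averaging, and the reference table will include raw values and factors.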